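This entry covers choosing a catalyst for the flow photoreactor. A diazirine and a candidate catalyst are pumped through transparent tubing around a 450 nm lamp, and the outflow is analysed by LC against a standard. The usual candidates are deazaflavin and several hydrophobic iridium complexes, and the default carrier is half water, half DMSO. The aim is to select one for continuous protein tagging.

1. Replace the carrier with PBS for every deazaflavin run, leaving only the roughly 2% DMSO from stocks. Irradiated deazaflavin makes dimethyl sulfone from DMSO and degrades faster in consequence, so the default carrier makes it look less active than it is.
2. Flush the coil with buffer first, because residual carrier adds DMSO and no safe threshold is known.
3. Retain the default carrier for hydrophobic iridium, which needs it to dissolve. Include a water-soluble analogue in PBS to provide a comparison in matching media.
4. Feed 100 µM diazirine with 10 µM catalyst, sparged with argon for 10 minutes, since oxygen competes for the excited catalyst.
5. Collect at several residence times, as full conversion conceals rate differences. Report 100 × (1 − R/R₀), where R and R₀ are diazirine-to-standard peak area ratios with the lamp on and off.
6. Pass deazaflavin through in each carrier and compare inlet and outlet absorbance, because the extent of its loss is poorly characterised.
7. Base the final selection on protein tagging in aerated buffer, since consuming diazirine does not guarantee labelling.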